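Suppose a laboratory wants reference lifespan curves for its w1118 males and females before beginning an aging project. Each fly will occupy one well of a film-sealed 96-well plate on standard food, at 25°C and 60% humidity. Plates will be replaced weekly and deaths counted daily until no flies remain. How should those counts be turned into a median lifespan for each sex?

Begin with how a death enters the record. On any day, a fly has some chance a of dying as it would under ordinary care. If it escapes that, it has some further chance b of dying because of its housing. Its chance of surviving the day is therefore (1 − a)(1 − b). Multiplying over successive days gives

observed survival = ordinary survival × H,

where H is the product of the daily (1 − b) terms. A single curve cannot separate these factors, so it represents ordinary lifespan only when H is near one.

For Oregon-R and Canton-S males in these plates, weekly replacement fails that condition. Fewer survive four weeks than with replacement every 2–3 days, which is why they need the shorter interval.

Here the flies are w1118. In this housing, both sexes reach lifespans consistent with published figures on weekly changes. We can thus take H as close to one, and the standard procedure follows.

1. Dispense 170 µL of food per well, seal the plates and aspirate in unanesthetized flies of known age through crosses cut in the film.
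2. Set up the ordinary vials that accompany any full lifespan assay in plates.
3. Move both sexes to fresh plates on the same day each week.
4. Each day, record the number at risk, n, and the number newly dead, d. Remove escaped flies from later risk counts without scoring them as deaths.
5. Starting from S(0) = 1, calculate S(t) = S(t − 1) × (1 − d/n) separately for each sex. This is the Kaplan–Meier estimate.
6. Take the first day on which S is 0.5 or lower as the median.

The laboratory should keep its weekly routine and report those medians, beside the vial values, as its baseline.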